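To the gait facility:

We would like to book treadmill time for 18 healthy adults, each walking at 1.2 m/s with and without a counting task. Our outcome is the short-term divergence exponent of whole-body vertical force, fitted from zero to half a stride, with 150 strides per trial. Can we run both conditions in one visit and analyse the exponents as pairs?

Thank you for your request. Pairing is useful only if the slopes describe the intended thing, so we looked at your fixed fitting interval. A preset interval misleads when it is applied to processes that run on different timescales. On a treadmill, the rapid rise in log divergence lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure, and longer for anteroposterior. One window then samples a different phase of each.

That mismatch needs signals with different rise times, and you have only vertical force. In healthy adults, your half stride covers its rise and ends at or before the bend. Keep the window as proposed, book one visit per person, counterbalance the order, and analyse the within-person differences.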